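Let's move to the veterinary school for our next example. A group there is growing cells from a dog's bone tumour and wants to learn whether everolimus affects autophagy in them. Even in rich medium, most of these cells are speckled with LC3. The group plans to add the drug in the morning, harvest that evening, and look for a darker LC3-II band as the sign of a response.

Determine the direction with trusted drug before defining a response. When autophagy is already running fast, mTOR inhibition can empty the autophagosome pool faster than it refills, so the band may fade while flux climbs. So run four dishes: vehicle, everolimus, chloroquine, and everolimus with chloroquine. If the band fades, ask whether blocking lysosomes prevents that. If it does, and the cells are alive, faster clearance is plausible. If the combination also exceeds chloroquine alone, formation has increased. The evidence comes from other cells, so these dog cells need their own test.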